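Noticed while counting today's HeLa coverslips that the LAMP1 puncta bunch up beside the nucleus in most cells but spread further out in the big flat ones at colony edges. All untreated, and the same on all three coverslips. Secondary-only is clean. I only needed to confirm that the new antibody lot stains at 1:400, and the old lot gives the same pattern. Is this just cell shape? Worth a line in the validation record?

Yes, that's almost certainly cell shape. Lysosomes gather around the microtubule organising centre beside the nucleus, and in large, flat cells at colony edges they have more room to spread out and are easier to resolve. With the same pattern from both lots and a clean secondary-only control, the new lot passes at 1:400.

It's worth one line so the next person doesn't wonder: "New lot at 1:400 matches the previous lot in untreated HeLa (three coverslips, secondary-only clean), giving mainly perinuclear LAMP1 puncta that are more dispersed in flat edge cells." Add both lot numbers and an image showing both patterns, with its acquisition settings, and you're done.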